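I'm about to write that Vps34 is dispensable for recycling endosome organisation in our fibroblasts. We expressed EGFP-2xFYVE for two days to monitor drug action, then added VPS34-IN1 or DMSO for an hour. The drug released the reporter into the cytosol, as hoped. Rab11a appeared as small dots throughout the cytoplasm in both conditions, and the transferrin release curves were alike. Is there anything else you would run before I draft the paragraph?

Your DMSO cells already lack a central Rab11a cluster. About half the signal should be juxtanuclear, so two days of PI3P sequestration by the reporter may have done the inhibitor's job before you added it. Matching release curves cannot settle this, since transferrin can exit normally after the compartment has gone.

Start with the untransfected neighbours in your DMSO images. If they have clusters, suspect the reporter. Confirm that with EGFP alone and the double C215S mutant, which cannot bind PI3P. Both should leave clusters intact. Simply reanalysing your dimmer cells is unreliable, as lower expression can also prevent central transferrin accumulation.

Then repeat the drug experiment without any probe. Apply 3 µM VPS34-IN1 for one hour, using loss of endosomal EEA1 to verify drug action. Include labelled transferrin for the last 45 minutes, stain Rab11a and γ-tubulin, and image the entire cell depth. Quantify peripheral Rab11a and transferrin overlap with Rab11a. Expect up to three quarters of Rab11a to be peripheral, with little overlap. Finally, wash out the drug and look for reclustering within about half an hour.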